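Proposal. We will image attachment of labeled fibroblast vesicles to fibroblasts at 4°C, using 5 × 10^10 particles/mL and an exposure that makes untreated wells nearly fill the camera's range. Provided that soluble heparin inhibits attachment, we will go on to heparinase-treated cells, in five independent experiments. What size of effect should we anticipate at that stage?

Review. Your second stage is built on the response to a single blocking agent. Such a response includes every process the agent disturbs, so it may poorly predict what removing the target will do. Compare S0859, which is used against bicarbonate transporters but can also shut down a major inhibitory receptor in neurons. Its effects need not resemble those of deleting a transporter.

Heparin likewise binds more widely than heparan sulfate, and may inhibit through other partners. Your exposure assumes that digestion will also lower the signal. Any increase would be clipped, and could pass for little or no effect.

Please anticipate a possible rise of 2- to 2.5-fold. Heparan sulfate on either fibroblasts or their vesicles can obstruct attachment, even though the vesicles bind heparin and are blocked by it. Why is unsettled, and other groups' results are mixed, so make the direction something you test. Reset the exposure using a digested pilot, and confirm linearity from about 0.1 to 5 times the mock signal. Add a separate vesicle digestion, and include a known heparan sulfate-dependent ligand, whose binding to digested cells should collapse even if vesicle binding goes up.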